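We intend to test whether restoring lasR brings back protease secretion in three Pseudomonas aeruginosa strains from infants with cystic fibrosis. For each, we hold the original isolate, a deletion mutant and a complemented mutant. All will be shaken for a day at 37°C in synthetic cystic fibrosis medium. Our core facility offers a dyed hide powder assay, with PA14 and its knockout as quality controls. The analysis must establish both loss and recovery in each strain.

The facility's controls come from a different background than any of our test strains. Hide registers the lasR defect in PA14, yet misses it in some clinical isolates whose mutants lose roughly two-thirds or more of their casein and elastin degradation. This discrepancy is unexplained. In such a strain, hide would leave us with no visible defect to rescue.

We will therefore measure elastin degradation with an established Elastin-Congo Red protocol. Filtrates will be diluted with medium to equalize harvest OD600 and thawed only once. Each run will contain heat-inactivated filtrate (95°C, 10 minutes) and wild-type dilutions to demonstrate a response to falling activity. After subtracting the inactive control, we will divide the deletion and complemented readings by their own parent's reading. Results will be described as elastin degradation, which mainly reflects LasB.

The facility's assay will count as supporting evidence only for strains whose parent and deletion separate on hide as they do on milk agar and elastin run alongside. Loss and recovery will be decided on elastin.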